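Materials that match on paper can differ by source, and the biology then gets the blame. I've been reading about viruses compared in airway cultures at equal infectious doses. A passaged stock can seem less fit than one made from cloned DNA, yet match it at a lower dose, probably because it carries interfering particles that titration misses. The number on a tube needn't describe what it delivers.

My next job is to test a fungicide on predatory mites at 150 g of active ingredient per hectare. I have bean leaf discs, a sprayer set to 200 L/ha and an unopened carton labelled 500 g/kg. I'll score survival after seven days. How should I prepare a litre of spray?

I too have one stock with one number attached, and anything that number gets wrong will look like a trait of the organism. My carton is the virus stock, and mite survival is the growth curve. A weak carton could have me declaring a rate harmless that I never applied.

Pesticide content can miss the label substantially either way. Since it's the named ingredient that varies, I can measure it without finding a second stock. I'll have three portions assayed chromatographically against a certified standard. I need 0.75 g of active ingredient per litre, so a result of 420 g/kg would mean 1.79 g of product instead of 1.50 g. I'll also analyse the stirred spray, weigh deposits throughout, and report measured concentration times measured deposit.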